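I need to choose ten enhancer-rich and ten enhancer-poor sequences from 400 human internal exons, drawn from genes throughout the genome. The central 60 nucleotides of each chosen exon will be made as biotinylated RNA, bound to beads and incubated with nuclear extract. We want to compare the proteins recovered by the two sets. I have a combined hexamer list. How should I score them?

These sequences come from many backgrounds, and a raw score can reflect a whole region more than the site itself. If I were separating real exons from pseudo-exons, that would promote impostors in enhancer-rich regions, so I'd use the normalized difference from the flanking introns.

But surroundings matter there because the question is whether a segment stands out within its transcript. My baits are isolated 60-mers, and a protein can bind only the sequence that is on the bead. Absolute motif content is the right measure. I'll mark the positions covered by enhancer hexamers in each 60-mer, divide by 60, and order the top and bottom ten.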